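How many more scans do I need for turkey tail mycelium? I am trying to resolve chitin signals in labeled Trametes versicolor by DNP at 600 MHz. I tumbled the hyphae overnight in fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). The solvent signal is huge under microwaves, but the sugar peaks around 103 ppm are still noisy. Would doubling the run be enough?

Probably not. Divide the microwave-on intensity at 99–105 ppm by the microwave-off intensity. A result near 1 suggests that the radical has not reached the wall, which can happen however long you tumble. Take about 5 mg of washed, moist hyphae and grind them thoroughly in 50 µL of your solution, freshly made, for 10–15 minutes. Doubling the scans improves signal-to-noise only 1.4-fold, whereas grinding may bring around thirtyfold. That estimate has little backing beyond one fungus, so repack and measure the ratio again before choosing a scan count.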